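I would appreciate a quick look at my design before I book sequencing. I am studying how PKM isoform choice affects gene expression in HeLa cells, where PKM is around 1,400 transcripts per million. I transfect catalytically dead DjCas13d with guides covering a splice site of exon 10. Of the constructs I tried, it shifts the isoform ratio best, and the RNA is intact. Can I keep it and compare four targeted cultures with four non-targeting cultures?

Yes, keep it. With active DjCas13d, a target this abundant can trigger bystander cutting that changes hundreds of genes despite intact rRNA, and I would recommend hfCas13d even at slightly lower knockdown. Labs report mixed results on that ranking, so check it in your cells if you ever move to an active enzyme. Your protein is catalytically dead, however, so it binds PKM RNA without cutting either the target or bystanders. Choosing it for its splicing effect is sound. Sequence the four pairs, verify the isoform shift, and run your usual differential expression analysis.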